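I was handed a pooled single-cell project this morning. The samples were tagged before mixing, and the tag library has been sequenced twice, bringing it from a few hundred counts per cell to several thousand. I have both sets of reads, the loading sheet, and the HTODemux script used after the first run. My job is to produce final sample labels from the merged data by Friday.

I could just rerun the script, but at this depth HTODemux may discard more good cells as doublets than it did before. GMM-Demux shares that weakness, so I'll use demux_tags or deMULTIplex2.

I also need a yardstick independent of the tags. For a standard chip, I'll take 0.8% per thousand recovered cells, times one minus the summed squared sample proportions. If merging pushes doublet calls beyond that, the extras are probably errors.

Fewer doublets won't prove success, though. Both hashSolo and relaxed hashedDrops can miss real ones, while default hashedDrops can leave good cells unlabelled. I'll check my replacement for both failures.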